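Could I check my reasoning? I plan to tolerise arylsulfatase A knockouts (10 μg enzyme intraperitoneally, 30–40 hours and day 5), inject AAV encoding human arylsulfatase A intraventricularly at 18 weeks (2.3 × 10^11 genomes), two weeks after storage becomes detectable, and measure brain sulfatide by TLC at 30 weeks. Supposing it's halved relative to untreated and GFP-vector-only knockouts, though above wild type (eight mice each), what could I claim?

Besides the therapeutic gene, your treated mice receive neonatal enzyme, which wouldn't cancel if the controls weren't tolerised. To explain a halving, though, two 10 μg peripheral doses would have to affect brain sulfatide about 29 weeks later. Little of the enzyme reaches the brain, it lasts for days, and most sulfatide is made after the injections, during myelination and adult life. Even clearing everything present in the first week would barely alter the final burden. Tolerising all knockout groups keeps handling matched, but the injections aren't a credible explanation for your result.

The TLC denominator might also differ between groups. Arylsulfatase A converts sulfatide into galactosylceramide, so a ratio between those lipids could exaggerate the change in sulfatide itself. That would affect the size of the effect without inventing one. Quantifying per tissue weight or protein, against standards in the linear range, avoids it.

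The more important limit is that every comparison is made at 30 weeks. Storage has only just become detectable when you treat, so much of the controls' burden may accumulate afterwards. In arbitrary units, if untreated mice rise from 2 to 6 while treated mice finish at 3, sulfatide has been halved relative to controls despite increasing throughout treatment. Your measurements couldn't distinguish that from a fall from 4 to 3.

You could claim that, in tolerised knockouts, intraventricular gene therapy given shortly after detectable storage begins lowers brain sulfatide at 30 weeks by about half relative to age-matched controls, without normalising it. The GFP group supports attributing this to the arylsulfatase A transgene. You couldn't yet claim functional benefit or reversal of existing storage. To test reversal, add knockouts killed at 18 weeks, run their extracts on the same plates, and ask whether the treated mice fall below that baseline.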